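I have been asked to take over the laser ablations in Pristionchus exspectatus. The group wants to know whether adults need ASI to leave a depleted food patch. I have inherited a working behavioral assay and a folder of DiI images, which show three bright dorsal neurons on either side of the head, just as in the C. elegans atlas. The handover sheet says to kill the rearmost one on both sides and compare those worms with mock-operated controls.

My target was named from a C. elegans dye pattern, yet this is a Pristionchus. In its close relative P. pacificus, ASI stays dark and the putative ADF fills instead. That turns ASK, ADL, ASI into ADF, ASK, ADL without changing the count. If the same holds here, I would kill ADL and credit any effect to ASI.

So I need axon traces before I book the laser. Which cell skips the amphid commissure, reaches the nerve ring from the side and forks up and down? That is my ADL. If it sits in the middle, the sheet may be right. If it sits last, the sheet is wrong, and I need another way to find ASI.

I will also try DiO, which picks out ADL within the P. pacificus trio, and see whether the front cell ends in two cilia on a swollen base, as expected for ADF. Neither observation replaces the tracing, because uptake could have changed again in this species. My names will stay provisional, and only the behavioral experiment can speak to function.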